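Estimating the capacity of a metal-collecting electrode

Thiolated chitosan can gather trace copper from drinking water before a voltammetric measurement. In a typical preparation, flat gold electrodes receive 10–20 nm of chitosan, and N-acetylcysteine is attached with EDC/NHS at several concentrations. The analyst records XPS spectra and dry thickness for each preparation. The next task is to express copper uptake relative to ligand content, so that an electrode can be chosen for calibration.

Dividing uptake by total sulfur may credit the most ligand to the electrode with the least coating. Nothing but adsorption holds the chitosan down, and concentrated thiol appears to replace it on the gold. Sulfur then surges while the collecting layer is being lost. Coverage must therefore be settled before any ratio is calculated.

Begin with a series spanning roughly 0.4–20 mg/mL, alongside controls given only buffer, only EDC/NHS and only thiol. Check that each complete mixture is near pH 6.5, since acid dissolves chitosan.

The decisive step is to read thickness and gold together. A dry thickness below the buffer control signals loss, whereas a shortfall against the EDC/NHS control alone may reflect fewer reagent adducts. Retain Au 4f in the composition. A continuous film shows a few tenths of a percent at most, and an increase accompanied by thinning disqualifies the preparation.

Next, resolve S 2p into gold thiolate near 162 eV, thiol or disulfide near 164 eV, and oxidized sulfur or MES at 168–169 eV. Thiolate also disqualifies an electrode, but it is a late warning, and films can thin before it is seen. Subtracting it repairs nothing, because the leftover sulfur need not belong to the polymer.

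For sound electrodes, multiply total sulfur by the fractional area at 164 eV and compare the result with the thiol-only control to judge adsorption. Use this relative ligand content to normalize copper uptake, and calibrate the lowest concentration at which it flattens. Nitrogen, amide bands and contact angle cannot substitute, as EDC/NHS alone changes all three. Finally, soak that electrode in the working electrolyte and verify that film and thiol remain.

A reasonable first attempt is 4 mg/mL with 0.2 M EDC and 0.05 M NHS for one hour at 37 °C. Support for this recipe is narrow, so confirm it with your own series.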